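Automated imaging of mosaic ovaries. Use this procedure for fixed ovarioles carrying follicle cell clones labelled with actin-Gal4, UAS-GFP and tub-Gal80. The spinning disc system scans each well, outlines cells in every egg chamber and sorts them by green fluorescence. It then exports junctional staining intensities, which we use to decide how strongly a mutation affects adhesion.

1. Analyse only chambers before stage 6. Later, Gal4 probably overpowers Gal80, and non-mutant cells can fluoresce, diluting the phenotype.
2. Include matched FLP-free wells to measure this leak, since it rests on one laboratory's unquantified observation.
3. Genotype older chambers by loss of ubiquitin-driven nuclear GFP in a separate cross, because that marker is independent of Gal4.
4. Tease those ovarioles apart gently and fix before pipetting, because injury can erase GFP and staining from healthy-looking cells.
5. Check for twin spots and review identically handled clone-free ovaries, because missing signal alone cannot establish genotype.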